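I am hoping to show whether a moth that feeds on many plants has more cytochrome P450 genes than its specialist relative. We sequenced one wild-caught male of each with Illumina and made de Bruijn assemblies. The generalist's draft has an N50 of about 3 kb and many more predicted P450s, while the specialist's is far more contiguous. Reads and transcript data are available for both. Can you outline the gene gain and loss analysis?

Map each moth's reads back to its own draft before counting any gains. Remove duplicates, call variants, and measure depth and SNPs per base, both overall and across the P450s. Compare these with the coverage and heterozygosity expected from the raw k-mer spectrum, which also supplies haploid size.

At roughly 1% heterozygosity or above, a shattered draft can be around half again too long yet lack real genes. Alleles probably become separate fragments, which a gain and loss model would accept as duplications.

Next, reassemble both species at several settings, including adjacent ones, because failure can be abrupt and safe values may not transfer. Favor contiguous versions that fit the k-mer estimates.

Within each species, match P450 regions to the best version at 98% identity, counting each reference base once. Longer regions with lower depth and heterozygosity suggest false copies. Shorter regions with higher values suggest merged paralogs, which you can seek at about 80% identity. Do this even if total length looks right, since the errors can cancel.

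Then reannotate using your transcripts and fit the model. Any count difference between assemblies of the same moth is technical.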